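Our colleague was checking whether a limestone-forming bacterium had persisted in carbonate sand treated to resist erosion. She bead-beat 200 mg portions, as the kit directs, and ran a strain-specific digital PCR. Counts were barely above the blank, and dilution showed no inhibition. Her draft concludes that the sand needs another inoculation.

That conclusion needs a recovery check. Even at recommended loads, grains present during lysis can cost more DNA than their attached bacteria contribute. She should spike untreated sand with counted whole cells, wash it, settle the grains at 500×g, and pellet the suspended cells at 10,000×g. She should then bead-beat replicate pellets with and without the grains, adopting whichever recovers more. Restoring solids generally helps soil, compost and sludge, but sediment recovery can fall below 1%. Results vary across labs, so each material needs this check.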